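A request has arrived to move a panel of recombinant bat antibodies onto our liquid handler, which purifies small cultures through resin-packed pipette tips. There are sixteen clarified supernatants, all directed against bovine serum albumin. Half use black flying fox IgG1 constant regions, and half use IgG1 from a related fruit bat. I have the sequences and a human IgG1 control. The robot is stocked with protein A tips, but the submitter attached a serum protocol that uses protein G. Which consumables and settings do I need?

Copying the attached protocol could make me discard perfectly good tips. It describes polyclonal serum, while each well contains one subclass with its own binding behaviour. Packing the resin into a tip does not change that.

1. I will confirm each subclass and look for evidence about that subclass specifically. Black flying fox IgG1 purifies on either resin, even though flying fox serum prefers protein G, so those wells start on protein A.
2. For the other bat, I will align the Fc with human IgG1 and compare the protein A and G contact residues at the CH2–CH3 junction. A largely conserved footprint justifies a trial despite a few substitutions. This is only a prediction, so I will pilot one well per species.
3. I will load clarified supernatant below tip capacity, allowing enough cycles for binding, and wash with 25 mM Tris, 25 mM NaCl, pH 7.4.
4. I will elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0, neutralise promptly and exchange into PBS. Protein G typically needs about pH 2.7, so it is not automatically safer.
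5. I will save the depleted supernatant and compare it with the load and eluate. The heavy chain is the one to follow, because surplus free light chain can look like failed capture. Substantial unbound intact antibody on an underloaded tip would be my reason to order protein G.
6. I will look for reducing gel bands near 50 and 25 kDa and a size-exclusion peak matching the human control. A slightly larger heavy chain or smaller light chain would not worry me.
7. I will confirm antigen binding with a secondary tested against each construct. Anti-bat reagents vary, so a weaker ELISA signal than the human control would not by itself show damage.

The evidence for bat IgG1 is narrow and does not establish equal yields on the two resins, so I will record recovery during the pilot.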